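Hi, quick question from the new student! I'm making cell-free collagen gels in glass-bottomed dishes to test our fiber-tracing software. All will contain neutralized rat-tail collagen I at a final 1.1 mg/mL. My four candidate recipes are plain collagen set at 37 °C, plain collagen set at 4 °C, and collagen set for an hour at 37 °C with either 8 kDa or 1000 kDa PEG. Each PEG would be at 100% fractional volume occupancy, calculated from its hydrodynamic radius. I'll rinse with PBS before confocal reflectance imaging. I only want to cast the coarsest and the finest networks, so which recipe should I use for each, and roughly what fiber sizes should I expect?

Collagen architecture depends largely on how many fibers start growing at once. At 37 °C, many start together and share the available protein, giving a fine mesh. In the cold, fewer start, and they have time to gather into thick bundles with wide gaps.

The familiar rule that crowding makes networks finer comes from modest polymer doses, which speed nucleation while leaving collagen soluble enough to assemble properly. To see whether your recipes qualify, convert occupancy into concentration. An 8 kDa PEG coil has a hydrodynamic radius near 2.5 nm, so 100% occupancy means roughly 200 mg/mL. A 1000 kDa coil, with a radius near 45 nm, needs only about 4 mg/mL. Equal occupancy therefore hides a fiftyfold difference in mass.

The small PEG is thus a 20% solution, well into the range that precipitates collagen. So far we have assumed that the number of fibers starting determines their final thickness. But do they stay separate in so much polymer? The force that drives collagen out of solution also pushes fibrils against one another, so many thin ones could merge into a few thick cables. That makes the small PEG a contender for coarsest, alongside the cold gel.

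Calculation goes no further, and only casting and imaging the gels could establish the winner. The experimental evidence on this system, though narrow, is that 8 kDa PEG at full occupancy tends to form long, tissue-like bundles beyond what chilling achieves. With 1000 kDa PEG, fibers are usually shorter and thinner, for reasons not settled, yet still larger than in a plain warm gel.

Choose 8 kDa PEG as your coarsest recipe and plain collagen at 37 °C as your finest. Expect bundles about a micron or more wide and tens of microns long, versus fibers under half a micron wide and at most about 20 µm long. Blur may inflate the finest widths, so treat those as upper limits when testing your software.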